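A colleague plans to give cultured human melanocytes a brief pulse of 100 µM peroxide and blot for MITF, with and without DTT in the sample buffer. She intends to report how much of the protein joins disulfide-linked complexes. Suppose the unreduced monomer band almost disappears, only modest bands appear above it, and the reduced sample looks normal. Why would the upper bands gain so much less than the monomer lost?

MITF does behave this way, and the lost signal cannot be counted as complexes. When the lane is reduced after separation, most detected MITF turns out to have run at or near monomer size. The reason is unsettled: a small reversible modification might hide monomer from the antibody, or large complexes might enter or leave the gel poorly, letting leftover monomer dominate.

Her reduced sample cannot locate the protein, because DTT in the tube removes the size differences before the run. I would change the order. She should block thiols with 100 mM N-ethylmaleimide for 5 minutes before lysis and separate 30 µg unreduced. She should then soak the excised lane in 500 mM DTT at 65 °C for 15 minutes, run it across a second gel under reducing buffer, and blot. Monomer lies on the diagonal, with protein released from complexes below it.

Since these spots have not been checked against an independent measure, she should drop the planned percentage and report which species contain MITF.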